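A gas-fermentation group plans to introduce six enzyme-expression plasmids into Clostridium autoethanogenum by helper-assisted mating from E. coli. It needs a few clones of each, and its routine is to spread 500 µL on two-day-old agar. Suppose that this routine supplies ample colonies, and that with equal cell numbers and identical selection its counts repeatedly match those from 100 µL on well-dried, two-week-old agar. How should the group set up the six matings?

Start from what produces a colony. A recipient must touch a donor, acquire the plasmid, survive and grow under selection. Therefore:

Expected colonies = recipients added × fraction acquiring the plasmid × fraction of those recovered.

Conditions on the mating plate could affect either fraction, so equal cell inputs need not give equal counts. In helper-assisted matings into one C. ljungdahlii strain, they do not: fresh agar and a large spreading volume each depress the yield. That is why about 100 µL on dry, anaerobic, two-week-old plates is the default for that organism.

The benefit isn't established for other recipients, but the equation shows how to decide for one. Fix the numbers of recipient, donor and helper cells, use the same selection, and calculate:

Relative yield = colonies from 100 µL on aged plates ÷ colonies from the routine.

For this group's recipient, the supposed counts repeatedly put that ratio at about one. Changing would bring no extra clones, and the routine already provides enough. The group should run all six matings with its usual 500 µL on two-day-old agar.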